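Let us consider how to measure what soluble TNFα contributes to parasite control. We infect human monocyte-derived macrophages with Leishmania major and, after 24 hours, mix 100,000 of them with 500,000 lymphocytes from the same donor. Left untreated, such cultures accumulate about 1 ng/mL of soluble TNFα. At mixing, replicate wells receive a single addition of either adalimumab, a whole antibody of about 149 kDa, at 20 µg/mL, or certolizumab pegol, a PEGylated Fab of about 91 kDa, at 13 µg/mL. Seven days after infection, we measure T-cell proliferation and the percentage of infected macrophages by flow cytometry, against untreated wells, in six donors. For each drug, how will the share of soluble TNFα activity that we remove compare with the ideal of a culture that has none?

We can start by putting everything in molar units. Adalimumab at 20 µg/mL is about 134 nM, or 270 nM binding sites. Certolizumab pegol at 13 µg/mL is about 143 nM, with one site each. TNFα at 1 ng/mL is about 20 pM trimer, or 60 pM subunits. We therefore have roughly 4,500 and 2,400 sites per subunit.

Could a single dose run out over the six days after mixing? The accumulated TNFα understates production, because cells also consume it. But even if production were a hundred times higher, we would occupy only about 2 to 4% of the sites. Both drugs are stable over this period, and uptake by so few cells should barely dent the supply.

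Could TNFα reach receptors before being captured? With a rough association rate of 100,000 to a million per molar per second, capture takes seconds to about a minute. With affinities around 100 pM, we leave roughly 0.1% or less free at equilibrium, around 1 pg/mL. A little signalling right at the secreting surface could escape, but sustained exposure through the medium will be negligible.

We should therefore expect both drugs to remove essentially all soluble TNFα activity from mixing onwards, roughly 99% or more, closely matching a culture that has none during that period. Their difference in valency will not matter at this excess. Any difference between them in proliferation or infection would point to other properties, such as the Fc, the PEG or how they engage membrane TNFα, which both bind.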